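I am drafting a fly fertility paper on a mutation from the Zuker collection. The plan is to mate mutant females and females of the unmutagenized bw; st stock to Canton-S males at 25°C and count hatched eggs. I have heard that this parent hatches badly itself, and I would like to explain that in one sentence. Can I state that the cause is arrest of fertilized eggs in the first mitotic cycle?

No. That parent hatches about half its eggs, against over four-fifths for partly outcrossed mutant/TM6 mothers. The failure most likely comes at or before cycle 1, but the eggs could be arrested or simply unfertilized. Run both controls, since the choice shifts your deficit by about 30 points. If they disagree, stage timed embryos with and without eggs that have not completed cycle 1. This can expose a later mutant delay, though it discards earlier effects and cannot apportion hatching loss. Write "likely fail at or before the first mitosis," and use a sperm tail marker before saying more.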